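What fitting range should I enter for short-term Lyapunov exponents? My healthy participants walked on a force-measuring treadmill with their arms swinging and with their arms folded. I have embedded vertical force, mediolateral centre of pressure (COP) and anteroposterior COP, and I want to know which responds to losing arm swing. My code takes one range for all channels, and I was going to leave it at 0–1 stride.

Change the code so that each curve gets its own range. Expect vertical force to finish its fast rise by about 0.5–0.75 stride, so your default would mix in plateau and flatten the slope. Mediolateral COP takes around 1.5–2 strides, so you would catch only its beginning. Anteroposterior COP takes longest, although it repeats every step, which is why scaling the range to the waveform's period also fails.

Compute mean log separation, y, far enough out to see it level off. Subtract y(0), then divide by the maximum of what remains. Find when this rescaled curve first reaches 0.1 and 0.9, and regress the original y on time in strides between those points. That slope is your exponent.

Draw every fit on its curve, because the timings above were judged by eye on limited evidence. Don't use this rule where a long, gentle tail makes up most of the height. It isn't proven more reliable than a fixed range, so confirm that any arm-swing effect survives slightly different cutoffs and curve lengths. Test speed as a covariate, and retain 0–1 stride fits for literature comparisons.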